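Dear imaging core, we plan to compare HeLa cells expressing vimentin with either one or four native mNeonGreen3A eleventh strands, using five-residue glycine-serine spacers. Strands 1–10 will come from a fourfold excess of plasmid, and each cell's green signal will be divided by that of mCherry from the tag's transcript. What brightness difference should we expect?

Most people would worry about uneven transfection, but your mCherry ratio accounts for that. I'd look instead at the row of identical, rather oily segments. Packing such things together encourages clusters, which can give less signal than their contents warrant. In dye-based assays of soap-like compounds binding bacterial lipids, adding compound can even lower the reading, probably because the dye gets caught in mixed clumps.

Your strands probably catch one another, leaving fewer for the large fragment. Expect only about 1.3-fold from four native copies, which might wrongly persuade you that arrays are useless.

To do better, shorten every repeat by its final aspartate and two methionines, leaving the spacers alone. Prepare variants with one or two aspartates appended, with and without tyrosine replacing phenylalanine 12. Bring them as four-copy arrays along with your two original constructs, because testing them singly can conceal the problem.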